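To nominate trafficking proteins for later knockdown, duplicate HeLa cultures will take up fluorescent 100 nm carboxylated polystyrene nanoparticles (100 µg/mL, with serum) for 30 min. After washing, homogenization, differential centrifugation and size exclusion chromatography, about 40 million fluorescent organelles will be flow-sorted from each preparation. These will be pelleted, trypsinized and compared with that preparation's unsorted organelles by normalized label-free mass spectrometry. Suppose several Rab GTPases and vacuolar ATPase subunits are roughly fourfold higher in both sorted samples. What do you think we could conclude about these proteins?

The important detail is that each sorted sample is compared with unsorted organelles from the same preparation. One might wonder whether a substantial nanoparticle dose changes the organelle proteome, for example by recruiting Rabs to membranes, so that the apparent enrichment is really a cellular response. That would matter if the reference came from untreated cells. Here both samples come from the same exposed cells, so any overall change appears on both sides of the ratio. Thirty minutes is also too short for new synthesis to raise these proteins anywhere near fourfold. If particles recruit proteins specifically to the compartments that contain them, that is part of what the experiment aims to find.

The enrichment can therefore be read as preferential association with nanoparticle-containing organelles. Rab GTPases direct vesicle traffic and the vacuolar ATPase acidifies endosomes and lysosomes, so together they fit uptake into the endolysosomal pathway. The identities of the Rabs will indicate the stage reached, with Rab5 pointing to early endosomes, Rab7 to late endosomes and Rab11 to recycling compartments.

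Two cultures give only a rough estimate of the size of the effect, but fourfold agreement across both, involving several related proteins, is good evidence for nomination. These proteins are sound candidates to take forward, and the planned knockdowns will establish which are needed for particle uptake or trafficking.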